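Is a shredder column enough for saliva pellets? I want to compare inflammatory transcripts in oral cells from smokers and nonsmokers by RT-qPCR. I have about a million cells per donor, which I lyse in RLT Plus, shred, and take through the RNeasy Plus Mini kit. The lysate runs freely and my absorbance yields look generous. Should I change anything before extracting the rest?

**Best answer:** Yes, add beads. Oral bacteria probably survive lysis and shredding, carrying their DNA past the gDNA eliminator and inflating your yields. Vortex each pellet in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin at 12,000 × g for 1 minute, and then load the supernatant onto the eliminator. Skip DNase, since repeated digestions damage RNA. This approach has limited support, from sputum, so compare split saliva samples with and without beads by universal bacterial PCR, omitting reverse transcription and including a no-template control.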